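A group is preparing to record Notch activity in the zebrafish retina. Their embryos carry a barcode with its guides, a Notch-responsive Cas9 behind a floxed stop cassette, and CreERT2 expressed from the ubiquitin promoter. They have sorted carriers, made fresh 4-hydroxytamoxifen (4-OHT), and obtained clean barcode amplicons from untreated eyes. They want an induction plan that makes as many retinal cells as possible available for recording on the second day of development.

Bathe the embryos in 4-OHT at the normal 28.5°C, beginning well before the period of interest. An ordinary overnight treatment at 5 to 10 µM, protected from light and followed by washing, is a sensible start.

This follows from the events behind an edited read. The barcode is cut only if Cas9 is made, which requires both Notch activity and loss of the stop cassette. Excision accumulates for as long as CreERT2 and its ligand are together in a cell. At a steady rate k, the unlocked fraction after time t is approximately 1 − exp(−kt).

When a heat-shock promoter supplies CreERT2, each shock provides only a short t. That is when an early shock followed by 16 brief thermocycler pulses in 4-OHT is worth the effort. Here the ubiquitin promoter supplies the enzyme continuously, so the drug bath already sets t, and heating would add handling without inducing the driver.

Proceed with the standard bath, then sequence eye barcodes alongside those of vehicle-treated siblings to measure editing and leak.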